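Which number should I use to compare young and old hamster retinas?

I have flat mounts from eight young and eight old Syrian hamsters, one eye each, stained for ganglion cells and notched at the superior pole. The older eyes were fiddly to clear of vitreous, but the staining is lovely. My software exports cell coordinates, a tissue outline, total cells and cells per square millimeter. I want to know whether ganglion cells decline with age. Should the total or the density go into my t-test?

Use density, but recalculate it within the anatomical region that survives in all sixteen mounts. Dissection takes a variable amount off the rim, where ganglion cells are scarce. A trimmed retina therefore has a lower total and a higher average density, however accurate the software. If your fiddly old eyes lost more rim, totals would exaggerate a decline and the exported densities could conceal one.

Using one scale, express every tissue pixel as a distance from the optic disc and an angle from your notch. Close the relief cuts by sorting pixels into thin rings, ordering each ring by angle, dropping the gaps from cuts, and laying it out as a centered row. Cell counts travel with their pixels, while holes and folds stay as missing data. Overlay the resulting masks at the disc and take their intersection. Cells in that intersection divided by its area is the value to test for each hamster.

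Show the whole-mount densities too. An age difference that shrinks after restriction suggests unequal coverage. Bear in mind that you cannot detect losses confined to the excluded rim.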